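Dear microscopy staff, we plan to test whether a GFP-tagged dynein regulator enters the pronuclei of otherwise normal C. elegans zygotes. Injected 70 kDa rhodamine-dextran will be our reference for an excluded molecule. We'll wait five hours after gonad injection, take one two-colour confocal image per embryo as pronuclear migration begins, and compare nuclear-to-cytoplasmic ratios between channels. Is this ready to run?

Photobleaching is what most users ask about, but with one image per embryo it should be negligible. We also considered your reliance on a single injected standard. A standard that collects where the test molecule collects makes real localisation look weaker, and dextran does this in the spindle region of these embryos. Dividing by it there can cancel a protein's enrichment.

That accumulation requires the nuclear envelope to open and let dextran in. Your images are taken at the start of pronuclear migration, minutes before breakdown, when the envelopes are intact and exclude dextran of this size. Its nuclear signal therefore gives you what you want, the reading for a molecule that is kept outside, including out-of-focus light from the cytoplasm.

The plan is ready. Use the dextran, measure the same regions in both channels, and take a background-corrected GFP ratio clearly above dextran's as evidence of entry.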